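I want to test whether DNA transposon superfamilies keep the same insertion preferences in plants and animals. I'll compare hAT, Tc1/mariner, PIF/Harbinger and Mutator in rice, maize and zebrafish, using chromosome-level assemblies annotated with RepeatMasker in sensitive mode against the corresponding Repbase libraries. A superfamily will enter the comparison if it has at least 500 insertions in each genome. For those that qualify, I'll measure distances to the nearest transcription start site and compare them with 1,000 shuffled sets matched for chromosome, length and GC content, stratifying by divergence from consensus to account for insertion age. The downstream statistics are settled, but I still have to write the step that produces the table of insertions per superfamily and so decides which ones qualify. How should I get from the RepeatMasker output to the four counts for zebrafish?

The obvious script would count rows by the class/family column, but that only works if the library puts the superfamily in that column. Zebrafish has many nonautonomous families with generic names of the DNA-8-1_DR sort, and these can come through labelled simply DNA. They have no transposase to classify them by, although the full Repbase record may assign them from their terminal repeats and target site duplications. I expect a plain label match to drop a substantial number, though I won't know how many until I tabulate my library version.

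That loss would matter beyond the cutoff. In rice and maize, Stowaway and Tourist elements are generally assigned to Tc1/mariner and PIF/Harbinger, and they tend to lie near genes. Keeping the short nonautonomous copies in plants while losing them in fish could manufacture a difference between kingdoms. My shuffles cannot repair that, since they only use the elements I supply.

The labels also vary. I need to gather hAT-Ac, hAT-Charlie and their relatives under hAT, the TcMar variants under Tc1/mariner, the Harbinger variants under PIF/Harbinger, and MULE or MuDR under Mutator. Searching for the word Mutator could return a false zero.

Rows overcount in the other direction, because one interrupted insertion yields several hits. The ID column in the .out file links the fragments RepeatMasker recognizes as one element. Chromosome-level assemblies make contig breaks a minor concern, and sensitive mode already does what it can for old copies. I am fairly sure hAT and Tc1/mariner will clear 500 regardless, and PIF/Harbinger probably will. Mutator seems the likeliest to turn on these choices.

What would show that a fish family called MuDR really is Mutator? A strong hit proves only that a copy resembles its consensus, and the Repbase record is the source of the label, so neither is independent evidence. If the total rests on a few families named from weak structural clues, one mistake could supply all 500 insertions and create a false difference between kingdoms.

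The lookup has to rest on sequence evidence. For all three genomes, I'll compare translations of each consensus with independently verified transposases from these and related superfamilies, requiring the catalytic residues and surrounding blocks to align. Nonautonomous families, whether generically or specifically named, will be included when their termini and target site duplications tie them to a verified family. I'll then merge fragments by chromosome and ID and apply the cutoff to supported insertions only.

Everything else goes in an unconfirmed column, since decayed elements can fail this test. Should that leave zebrafish with no supported Mutator family, I'll report none confirmed and compare the superfamilies that remain.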